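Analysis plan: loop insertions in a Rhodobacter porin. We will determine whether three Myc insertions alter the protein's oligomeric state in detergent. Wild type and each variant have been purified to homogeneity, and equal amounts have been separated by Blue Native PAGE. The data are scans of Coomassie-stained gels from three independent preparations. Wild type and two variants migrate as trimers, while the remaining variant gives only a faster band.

When native gels are read by immunoblotting, a polyclonal or an anti-tag antibody can miss an intact complex, so a defect claim requires both probes and an independent functional test. Here, purified protein is stained directly, and detection does not depend on epitope exposure. We will therefore read the gels in the usual way. We will subtract background, divide trimer intensity by total lane intensity, and compare each variant with wild type across preparations. Reproducible loss of the trimer will be reported as reduced trimer formation or stability under these detergent conditions.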